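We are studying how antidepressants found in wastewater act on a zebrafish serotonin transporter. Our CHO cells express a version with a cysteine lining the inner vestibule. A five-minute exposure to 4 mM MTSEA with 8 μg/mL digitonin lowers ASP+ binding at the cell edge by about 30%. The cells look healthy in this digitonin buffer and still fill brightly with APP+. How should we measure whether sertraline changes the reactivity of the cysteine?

The bright APP+ accumulation is the telling detail. Cells that still concentrate a transported dye have kept their ion gradients, so many of their membranes are probably sealed. MTSEA cannot be trusted to reach an internal cysteine under those conditions, despite its reputation for crossing membranes. Your 30% is the product of how much transporter reacted and how much the reaction impairs binding, and the first factor may be small. Adding sertraline now could give you rates governed by delivery.

Put your main effort into fixing access. Prepare cells at 0, 8, 15, 20, 25 and 40 μg/mL digitonin, and expose each set to MTSEA concentrations spanning 1 μM to 5 mM for five minutes. After washing, image with 10 μM ASP+. Count only plasma membrane fluorescence, subtract what remains with 10 μM fluoxetine, and divide by the signal from MTSEA-free cells at the matching digitonin dose.

Work at the smallest dose beyond which inhibition no longer improves, extending the series if necessary. There, digitonin alone should almost eliminate APP+ accumulation yet leave a clear ASP+ rim. Losing around a third of the ASP+ signal is workable. The right dose is not established for your cells, so check both dyes yourself. Any leftover binding suggests active modified protein only if neither extra detergent nor extra MTSEA reduces it.

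Next, treat the parent transporter lacking this cysteine under the chosen conditions, and verify that it reacts much more slowly. Obtain each rate constant from k = ln(2)/(t × IC50), using seconds and molar concentrations.

Finally, collect MTSEA curves with and without sertraline, present only during modification. Wash into one common assay buffer, and use a sertraline-only sample to confirm that the drug washes out. A lower rate constant would suggest that sertraline favors a more closed inner vestibule.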